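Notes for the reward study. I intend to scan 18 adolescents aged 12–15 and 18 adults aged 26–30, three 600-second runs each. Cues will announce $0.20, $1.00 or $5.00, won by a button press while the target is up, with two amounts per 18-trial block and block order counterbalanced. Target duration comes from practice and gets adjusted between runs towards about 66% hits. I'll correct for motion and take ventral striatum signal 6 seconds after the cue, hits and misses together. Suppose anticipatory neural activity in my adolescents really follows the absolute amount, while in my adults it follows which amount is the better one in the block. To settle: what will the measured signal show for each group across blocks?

A misleading result despite good motion correction and overall hit rates could arise if performance varied by amount, since adjusting difficulty between runs does not equalise that. However, pooling hits and misses avoids selecting trials by success, and the signal at 6 seconds is weighted towards the cue, with later feedback contributing less. To create or erase the predicted pattern, performance on the same $1.00 cue would have to shift substantially with block context, and differently by age. A general difference in speed or success would not do that, and modest context effects are unlikely to dominate.

Another unseen step is the baseline. Subtracting each block's mean, or aggressively filtering slow changes, could make absolute coding look relative, because $1.00 lies above one block's average and below another's. Nothing in the plan requires this, and measuring cue responses against a common baseline preserves the comparison. Counterbalancing limits ordinary drift.

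The measured signal should therefore follow the supposed neural patterns. Adolescents should show responses ordered $0.20, $1.00, $5.00, with each amount giving about the same response whatever its partner. Adults should show a larger response to the better amount in each block, with broadly similar responses to the better cues across blocks. The decisive comparison is $1.00, which should be high in adults when paired with $0.20, low when paired with $5.00, and essentially unchanged in adolescents.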